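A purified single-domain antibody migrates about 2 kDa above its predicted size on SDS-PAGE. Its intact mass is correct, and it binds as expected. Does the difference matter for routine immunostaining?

No, it doesn't matter for immunostaining. The correct intact mass shows that you have the intended protein, and the binding shows that it is functional, so go ahead and use it.

SDS-PAGE gives only an apparent size. Migration depends on charge, SDS binding and how completely the protein unfolds, and a 2 kDa offset is common for a protein of about 15 kDa, especially one with a His or epitope tag. Prestained markers can be off by a similar amount.

If you haven't yet set staining conditions, start at about 1 to 5 µg/mL for an hour at room temperature and titrate against a target-negative sample. Note the apparent size in the batch record so that nobody mistakes it for a problem in the next prep.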